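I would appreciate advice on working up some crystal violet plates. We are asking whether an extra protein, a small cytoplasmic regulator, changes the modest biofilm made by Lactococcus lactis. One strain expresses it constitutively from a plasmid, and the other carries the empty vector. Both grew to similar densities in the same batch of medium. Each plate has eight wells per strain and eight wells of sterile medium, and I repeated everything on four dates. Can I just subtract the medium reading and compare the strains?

Yes, that calculation suits your design. Blanking becomes troublesome when a protein is pipetted into the medium of the treated group. It may then cause more staining in sterile wells than among bacteria, and subtracting those wells can make it look like an inhibitor. Your regulator is made inside the cells, and both strains received identical medium, so there is no protein supplement to contribute a background of its own.

Start by plotting the raw absorbances and confirming that the empty-vector wells stain clearly above the sterile ones, which shows that you have room to detect a decrease. Next, average the eight wells in each group and subtract that plate's sterile mean from both strain means. Then take the expressing strain minus the empty-vector strain for each date.

Analyse those four differences with a one-sample t test against zero, and give their mean and confidence interval. The dates are your independent replicates. You can read a consistent difference as a change in attached, stainable biomass, and you need no additional blank.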